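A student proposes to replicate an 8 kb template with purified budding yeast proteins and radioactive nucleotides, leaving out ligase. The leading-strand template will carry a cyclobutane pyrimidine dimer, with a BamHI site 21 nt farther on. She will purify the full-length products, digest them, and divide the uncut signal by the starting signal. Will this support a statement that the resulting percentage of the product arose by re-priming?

It will not, as following each daughter shows. A re-primed leading-strand daughter has a single-stranded gap beyond the dimer. If that gap covers the site, BamHI cannot cut, and the molecule contributes a signal R.

The lagging-strand daughter is also full-length and labelled. One would expect it to be cut, but in this system some survive, for reasons that are unclear. Call their signal L. With starting signal T, the student measures (R + L)/T, which exceeds the R/T she wants.

Native size cannot separate the two terms, but strand composition can. R consists of a stalled strand and a restart strand. Without ligase, L consists of Okazaki fragments. She should therefore remove unreplicated template with DpnI, run the survivors on a native gel, and add a denaturing second dimension. The stalled and restart strands must disappear with undamaged template and, separately, without the origin-firing factor Mcm10.

Gaps too short to cover the site are missed, so R is a minimum. She should keep her single cut and base the claim on those two strands.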